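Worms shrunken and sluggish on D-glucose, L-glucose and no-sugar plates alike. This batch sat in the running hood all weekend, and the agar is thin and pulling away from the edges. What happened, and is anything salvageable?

Your plates dried out. A weekend of hood airflow pulled water from the agar, concentrating the salts and leaving the worms dehydrated and osmotically stressed. The no-sugar plates look the same, so the sugars aren't to blame.

The plates and this run's data are lost, because rewetting won't reliably restore the concentrations. The worms can probably be rescued as stock:

1. Rinse them off with M9, or pick them into a drop of it, and move them to fresh, seeded NGM at their usual temperature.
2. Check them after a few hours and again tomorrow. Those that plump up, crawl and pump should be fine for breeding.
3. Grow two or three well-fed generations before synchronizing for the repeat, since osmotic stress changes glycerol metabolism and can affect the offspring.
4. If none recover, chunk from a maintenance plate that stayed out of the hood, or thaw a frozen stock.

For the next batch, pour all conditions together at a fixed volume, about 10 mL per 6 cm plate. Dry them with lids on at room temperature for two days, or open in the hood for 20 to 30 minutes with a timer, then store them inverted in a sealed box at 4°C. Since L-glucose is expensive, 3.5 cm plates for every group will make the repeat cheaper, though they dry faster.

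If L-glucose is your only osmotic control, add equimolar sorbitol plates to the repeat. L-glucose tests whether metabolism is needed, but it can itself reproduce a glucose response, so matching D- and L-glucose effects point to osmolarity only if sorbitol does the same.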